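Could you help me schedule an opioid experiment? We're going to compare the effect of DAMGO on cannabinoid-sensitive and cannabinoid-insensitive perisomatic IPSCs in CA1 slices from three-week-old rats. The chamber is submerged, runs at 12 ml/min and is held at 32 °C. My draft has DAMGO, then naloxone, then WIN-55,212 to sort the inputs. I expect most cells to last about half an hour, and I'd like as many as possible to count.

Sort the inputs first, since your draft wastes every cell that dies before WIN. With your tissue, flow and temperature, a brief application reverses. After a 5-minute baseline, give 1 µM WIN for 2 minutes and stop without awaiting a plateau. Sensitive IPSCs drop by about 40%, judged from averages that include failures against equally long baseline windows. Rinse without a CB1 antagonist, expecting recovery in roughly 5 minutes, and exclude cells that never recover. Once the amplitude sits steadily at baseline, apply DAMGO and then naloxone.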